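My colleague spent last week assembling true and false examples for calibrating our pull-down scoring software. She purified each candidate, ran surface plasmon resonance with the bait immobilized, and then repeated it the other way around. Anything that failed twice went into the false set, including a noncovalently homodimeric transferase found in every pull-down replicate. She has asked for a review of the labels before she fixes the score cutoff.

The transferase label is premature and could distort the cutoff. Both runs used dimers, so both would miss bait binding where the subunits meet. She should couple the transferase sparsely and apply 30–60-second pulses of 10 mM glycine, descending from pH 3 toward 2. Once the immobilized signal has halved in buffer, she should titrate bait again. Continued silence supports "false," while specific, concentration-dependent binding supports "true." If halving fails, it stays unlabeled. Such rescues have little precedent, so she should also verify that bait ignores an unrelated acid-treated protein.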